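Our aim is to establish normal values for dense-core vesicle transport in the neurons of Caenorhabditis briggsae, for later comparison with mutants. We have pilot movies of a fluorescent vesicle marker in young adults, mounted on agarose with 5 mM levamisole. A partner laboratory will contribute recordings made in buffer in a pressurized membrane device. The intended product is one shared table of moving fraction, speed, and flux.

**Rationale.** Treated and untreated recordings will not be merged, because a paralytic can shift transport measures in opposite directions. For mitochondria in C. elegans touch neurons, 3 mM levamisole makes the moving fraction about twice as high and anterograde speed about a quarter lower. Support for this is limited, and our species, cargo, stage, and dose all differ. We will therefore calibrate directly and borrow no correction factor.

**Design.** At one site, age-matched animals will be randomized to the device with buffer, agarose with levamisole, or the device with levamisole. Device pressure and drug exposure time will be fixed. The third arm is essential, since the first two differ in both drug and mount. Where those two disagree, a third arm matching the agarose animals implicates levamisole, while one matching the untreated animals points to mounting.

**Scoring.** Axonal region, frame rate, and duration will be constant. We will set one displacement threshold from the pilot movies and verify that it exceeds stationary jitter in every arm. We will also confirm that faint vesicles are detected equally well.

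**Outcomes.** Each animal's moving fraction will be its moving vesicles divided by its total. Flux per hour per 100 μm will equal 100n/(tL), where n counts moving vesicles, t is hours recorded, and L is micrometers observed. Each outcome will be reported on its own, with flux and speed separated by direction.

**Statistics.** Animal-level values will undergo analysis of variance with Holm-corrected pairwise tests. We will begin with about 15 animals per arm and use pilot variance to determine the number needed for flux. A nonsignificant difference will not be treated as equivalence.

**Reporting.** The reference table will use drug-free recordings, with the caveat that restraint may itself affect transport. Any later mutant comparison requiring levamisole will include controls matched for dose and exposure.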